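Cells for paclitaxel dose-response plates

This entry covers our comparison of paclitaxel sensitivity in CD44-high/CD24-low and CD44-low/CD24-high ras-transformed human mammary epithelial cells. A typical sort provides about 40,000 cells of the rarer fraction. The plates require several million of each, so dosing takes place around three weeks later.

Expand both fractions attached in complete medium with 10% serum, which can maintain their phenotypes for about a month.

1. Sort above 99.5% purity to limit outgrowth of contaminating cells.
2. Feed with DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Do not substitute mammosphere medium. Although it selects for stem-like cells in suspension, attached ones produce CD44-low/CD24-high cells in it within two weeks, and the non-stem fraction dies.
3. Assess survival, markers and appearance over 14 days before committing a new line, because other labs have had mixed results.
4. Seed and split by observed growth, since there is no established optimum.
5. Run CD44/CD24 flow with parental controls weekly and at dosing to catch drift. Stem-like cultures should remain mesenchymal, with vimentin and without cytokeratin 14. Epithelial islands call for a medium check before any re-sort.
6. Plate spare cells at 5,000 per ultralow-attachment 96-well plate well, then dissociate and replate after seven days. Only stem-like cells should re-form spheres, confirming function.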